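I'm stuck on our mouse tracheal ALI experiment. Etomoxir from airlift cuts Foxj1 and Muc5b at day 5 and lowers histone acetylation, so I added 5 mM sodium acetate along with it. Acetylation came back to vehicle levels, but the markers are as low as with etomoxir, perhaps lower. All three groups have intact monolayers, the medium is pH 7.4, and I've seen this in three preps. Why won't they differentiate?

My best bet is that the acetate is itself blocking differentiation, which would hide a rescue even though it delivers acetyl-CoA. I'd consider these causes, in order.

1. Acetate is inhibitory at this dose. At 5 mM it can suppress ciliated and goblet markers in mouse tracheal cultures even at normal pH, possibly because acetyl-CoA and its product malonyl-CoA restrain fatty acid oxidation. This may not hold in every culture, and your three groups can't show it, so add acetate alone and try 0.5 and 1 mM as well. Repeat the rescue at a dose that spares differentiation, if there is one, then recheck acetylation.

2. The cells lack another product of fatty acid oxidation. Losing it reduces mitochondrial fuel and can divert glucose and glutamine from biosynthesis, including the hexosamine pathway needed for glycosylation. Try 0.1 to 0.5 mM octanoate, which bypasses CPT1. Separately, try 5 to 10 mM N-acetylglucosamine to test the glycosylation branch.

3. Etomoxir is acting off target. Above roughly 5 to 10 µM it becomes less selective, and high doses deplete free CoA and inhibit complex I. Acetate also consumes CoA and ATP when activated, so it could worsen this. Titrate down to the lowest dose that suppresses palmitate oxidation.

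4. Acetylation has returned in the wrong places. A normal western doesn't establish recovery at Foxj1 or Muc5b. H3K27ac CUT&RUN or ChIP-qPCR would tell you, but I'd leave that until last.

For the next prep, run vehicle, each supplement alone, etomoxir, low-dose etomoxir, and etomoxir with each of acetate, octanoate and N-acetylglucosamine, matching sodium. Octanoate rescue points to lost oxidation, N-acetylglucosamine rescue to glycosylation, and reduced markers with acetate alone to a confounded rescue. If low-dose etomoxir blocks oxidation but spares differentiation, suspect an off-target effect.

Collect at day 5 and again around day 10 to 14, since an early sample can't distinguish delay from blockade. Include Krt5, Trp63 and Krt8 to see whether cells leave the basal state at all. If nothing rescues, delete or knock down Cpt1a before trying more supplements.

Your present result doesn't rule out an acetyl-CoA shortage, so also test whether restricting the cytosolic supply reproduces the defect without etomoxir. Blocking SLC25A1 or ATP citrate lyase can reduce ciliation, but doesn't always. Before accepting a negative, confirm that acetylation fell and try knockdown or the lyase inhibitor BMS-303141.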